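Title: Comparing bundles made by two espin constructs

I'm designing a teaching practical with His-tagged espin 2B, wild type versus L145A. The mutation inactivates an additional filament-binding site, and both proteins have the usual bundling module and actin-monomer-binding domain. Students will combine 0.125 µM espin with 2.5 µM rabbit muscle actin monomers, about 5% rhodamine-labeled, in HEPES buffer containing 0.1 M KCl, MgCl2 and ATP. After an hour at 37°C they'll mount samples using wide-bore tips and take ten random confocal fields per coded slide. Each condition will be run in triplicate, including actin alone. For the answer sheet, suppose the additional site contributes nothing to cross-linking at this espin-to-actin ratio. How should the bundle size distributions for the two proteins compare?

The distributions should be essentially the same. Both proteins retain the bundling module, and by your assumption the disabled site adds nothing to cross-linking.

Since students start with monomers, a difference could arise if the mutation substantially changed how much filament had formed by the time of imaging. There is little room for that here. Actin at 2.5 µM is far above its critical concentration of roughly 0.1–0.2 µM, and an hour at 37°C in this buffer should bring both reactions close to their plateau, so modest differences in early kinetics will have faded. With one espin per 20 actins, one-to-one monomer binding could withhold only about 5% of the actin, and both constructs carry the same monomer-binding domain anyway.

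The answer sheet should therefore show broad, overlapping size distributions with similar medians for wild type and L145A, differing by about as much as replicate reactions do. Both should contain obvious bright bundles, while actin alone should show faint, dispersed filaments with few or no bundles.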